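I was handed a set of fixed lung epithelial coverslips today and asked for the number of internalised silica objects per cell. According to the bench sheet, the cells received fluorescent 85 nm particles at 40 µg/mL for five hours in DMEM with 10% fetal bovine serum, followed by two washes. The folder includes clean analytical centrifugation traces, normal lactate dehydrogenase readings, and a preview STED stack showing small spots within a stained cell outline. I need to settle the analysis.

Images like these arise when particles reach the cell surface, are taken in, and appear as fluorescent spots after fixation. Counting depends on those spots being separable and within the detector's range. That can break down after serum-free exposure, when silica that looks dispersed in suspension may pile into micrometre-sized masses on membranes, saturating the detector and defeating segmentation.

These cells, though, were exposed in 10% serum, so the cause of that failure is absent. The dose is moderate, and the preview looks as I would expect. I have no reason to repeat the exposure and will use the standard analysis.

I will record whole cells with about 30 nm pixels and 130 nm steps, then deconvolve, threshold by Otsu's method, and separate touching signals by watershed. Only objects lying completely within the filled membrane outline will count. At this diameter most spots should be single particles, but I will label the result as objects per cell and give the medium and exposure time alongside it.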